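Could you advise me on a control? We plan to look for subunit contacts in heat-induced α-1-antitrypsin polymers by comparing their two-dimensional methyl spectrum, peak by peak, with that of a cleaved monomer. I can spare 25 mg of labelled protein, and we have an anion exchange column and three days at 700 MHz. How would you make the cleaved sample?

You will be interpreting every small departure from a control that you build yourself. In such comparisons, anything left imperfect in the control reappears as a discovery about the sample.

Your protease sets the length of the strand entering sheet A. Glu-C will tempt you because it escapes trapping and spares your protein, but its P5–P4 cut leaves that strand four residues short. Methyls near the bottom of the sheet shift by up to 0.3 ppm, and would pass for your contacts.

Use bovine chymotrypsin, which cuts at P1–P1′, and expect to forfeit much of your protein as covalent complex. Try a small portion first, at 1:1.5 enzyme to antitrypsin by moles, overnight at 37 °C. Add serine protease inhibitors, then run your column in 20 mM Tris, pH 8.0, with 0–1 M NaCl. Pool the free cleaved monomer by SDS-PAGE, and measure both samples in one buffer at 328 K.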